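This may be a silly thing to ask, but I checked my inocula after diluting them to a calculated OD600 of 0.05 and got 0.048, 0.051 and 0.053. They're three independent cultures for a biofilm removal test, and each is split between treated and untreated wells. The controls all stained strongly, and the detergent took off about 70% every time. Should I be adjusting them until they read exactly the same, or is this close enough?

That's close enough, so don't adjust them. Your readings are all within 6% of the target, and differences of a few thousandths are about what you'd expect from pipetting and instrument noise at such a low OD. Chasing identical numbers would add handling without making the inocula meaningfully more alike.

The spread between your lowest and highest cultures is about 10%, which amounts to only a few minutes of exponential growth and will hardly matter by the time a biofilm has formed. Your design also takes care of it, because each culture supplies its own treated and untreated wells. Strong controls and about 70% removal every time show that the assay is behaving well.

For the remaining runs and the write-up:

- Set a working range, such as 0.045 to 0.055, and only remake a dilution that falls outside it.
- Keep measuring the denser culture and diluting by calculation, since that reading is more reliable than one near 0.05.
- Calculate percentage removal for each culture against its own untreated wells after subtracting the blank, then report the mean and SD with n = 3.

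In the methods, "diluted to an OD600 of approximately 0.05" is all you need.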